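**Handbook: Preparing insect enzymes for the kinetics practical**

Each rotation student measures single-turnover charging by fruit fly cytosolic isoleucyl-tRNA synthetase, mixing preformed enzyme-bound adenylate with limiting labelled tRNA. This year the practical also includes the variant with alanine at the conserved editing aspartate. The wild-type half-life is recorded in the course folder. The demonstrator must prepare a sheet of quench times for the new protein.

Product rises exponentially, so useful samples must bracket the variant's own half-life.

1. Allow for unchanged to fivefold slower transfer, because this remote substitution can slow synthesis. Evidence is limited, and unchanged transfer in *E. coli* may not generalise.
2. Quench at three and forty wild-type half-lives, because the background-corrected early-to-late ratio gives the completed fraction, f.
3. Calculate k = −ln(1 − f)/t at the earlier time, so that measurement replaces guesswork.
4. List times of 0.25, 0.5, 1, 2 and 4 times 0.693/k, plus the endpoint, so that students capture both rise and plateau.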